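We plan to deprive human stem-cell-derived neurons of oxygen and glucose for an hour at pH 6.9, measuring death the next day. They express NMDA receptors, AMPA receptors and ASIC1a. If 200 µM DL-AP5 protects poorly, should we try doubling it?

You would be judging a receptor by one blocker's net effect, which also contains anything else the blocker changes. In binding assays, unlabelled competitor can reduce a peptide-bearing antibody fragment's signal even on nominally receptor-free cells, possibly by displacing nonspecific contacts.

Your second process could be injury through the acid-sensing channel ASIC1a. Enhancing it might conceal protection and make NMDA receptors seem irrelevant, although that remains a suspicion in your cells.

L-AP5, present in your mixture, shares glutamate's ability to potentiate ASIC1a near pH 7.0, so switch to 50 µM D-AP5 instead of doubling. Measure glutamate too, because in mouse neurons even clean blockers can raise it during deprivation and worsen ASIC-dependent death. Test D-AP5 against vehicle, with and without 100 ng/mL psalmotoxin-1. Human ASIC1a is less sensitive to this toxin, so first confirm that it blocks acid-evoked currents under your conditions, or use an ASIC1a knockout line.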